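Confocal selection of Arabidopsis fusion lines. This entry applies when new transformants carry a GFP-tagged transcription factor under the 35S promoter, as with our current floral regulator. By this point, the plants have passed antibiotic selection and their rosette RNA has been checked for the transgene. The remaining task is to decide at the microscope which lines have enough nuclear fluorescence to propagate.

1. Find where the native gene is most active, because the protein may accumulate there while leaves degrade it despite constitutive transcription.
2. Image that tissue, here inflorescence tips, alongside leaves and wild-type controls. Native expression is only a guide, so confirm the choice.
3. Score all lines at one stage in whichever tissue works. Dark leaves alone never justify disposal.
4. Incubate living protoplasts from dark leaves with 50 µM MG132 or DMSO, imaging at zero, two and four hours. Nuclear fluorescence appearing only with MG132 suggests proteasomal degradation.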